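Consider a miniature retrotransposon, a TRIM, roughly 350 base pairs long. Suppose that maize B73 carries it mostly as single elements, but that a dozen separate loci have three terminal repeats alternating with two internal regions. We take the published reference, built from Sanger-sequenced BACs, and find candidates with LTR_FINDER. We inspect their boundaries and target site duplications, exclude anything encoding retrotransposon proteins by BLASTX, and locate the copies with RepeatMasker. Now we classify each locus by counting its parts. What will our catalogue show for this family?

A locus of this kind is a very short piece of DNA. If a single element has, for illustration, two 110 bp terminal repeats around a 130 bp internal region, the three-repeat form is about 590 bp long. What matters is whether it keeps that structure on its way from plant to catalogue.

The locus is first ligated into a BAC as part of a much larger fragment, then copied every half hour or so in growing E. coli. Its direct repeats could recombine or slip, reducing it to an ordinary element. However, it sits at one or two copies per cell in a recombination-deficient host, and does not replicate during frozen storage. A deletion would have to take over much of the culture to change the consensus, which is unlikely at one locus and far less likely at a dozen.

Next it is sheared, subcloned, read and assembled. Repeats can be collapsed or falsely joined at this stage, but a Sanger read of roughly 700 bp is about as long as the entire array, and overlapping reads and mate pairs anchor it to its flanks. Assembly within one BAC also keeps it apart from most of its relatives. A false join between different insertions would generally leave mismatched target site duplications, which inspection would reveal.

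Finally, the software encounters it. LTR_FINDER may report only two of its three repeats, but the abundant single elements already supply the family sequence. RepeatMasker then marks the whole locus, perhaps as adjacent or overlapping hits, and counting the parts at that locus recovers the arrangement. Having no protein-coding region, the element passes the BLASTX filter.

The catalogue should therefore show mostly single elements with two terminal repeats and one internal region, plus about a dozen tandem loci with three repeats and two internal regions, each flanked by one target site duplication where that is preserved.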